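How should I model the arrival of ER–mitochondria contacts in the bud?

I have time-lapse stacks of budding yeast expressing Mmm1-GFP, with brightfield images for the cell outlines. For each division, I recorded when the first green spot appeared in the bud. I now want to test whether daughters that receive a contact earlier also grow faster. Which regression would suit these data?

Validate those arrival times before fitting anything. Roughly a quarter of cells with C-terminally tagged Mmm1 have spots that lie off mitochondria and lack other ERMES subunits. Growth and mean counts can look normal, yet one such spot in a bud could give a falsely early arrival. Your movies cannot identify these cases. Reimage with endogenously tagged Mdm12 or Mdm34 plus a mitochondrial matrix marker, and time the first bud focus adjoining a mitochondrion within a slice. If you keep Mmm1, verify every scored spot that way, and report the stray frequency, which may vary by strain.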